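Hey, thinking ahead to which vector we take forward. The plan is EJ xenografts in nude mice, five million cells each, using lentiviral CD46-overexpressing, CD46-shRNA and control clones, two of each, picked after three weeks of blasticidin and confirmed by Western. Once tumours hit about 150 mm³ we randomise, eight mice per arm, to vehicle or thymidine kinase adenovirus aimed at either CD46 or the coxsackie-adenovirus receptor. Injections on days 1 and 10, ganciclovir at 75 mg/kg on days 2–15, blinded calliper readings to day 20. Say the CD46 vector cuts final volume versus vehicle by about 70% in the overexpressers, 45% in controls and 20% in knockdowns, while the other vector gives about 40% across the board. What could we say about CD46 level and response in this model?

That would be a persuasive pattern. The CD46 vector's effect falls from 70% to 45% to 20% as its receptor falls, so raising and lowering CD46 push the response in opposite directions, as you'd expect if receptor availability limits delivery of thymidine kinase.

The thing I'd wonder about is that these are picked clones, which can differ in growth rate or drug sensitivity for reasons unrelated to CD46. But to produce this result, those quirks would have to line up with CD46 level across independently picked clones and affect only one vector. Each is compared with its own vehicle arm, which accounts for baseline growth, and the coxsackie-adenovirus receptor (CAR) vector carries the same enzyme and relies on the same prodrug. If the overexpressers were simply more sensitive to ganciclovir, or better at bystander killing, the CAR vector would show a gradient too. It stays at 40%, so provided the two clones of each type broadly agree, clonal variation is a poor explanation.

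The remaining 20% in the knockdowns fits with shRNA leaving some receptor behind, although an effect that small may be hard to distinguish from vehicle with eight mice per arm. Likewise, I'd treat 45% versus 40% in the controls as a tie, given the usual scatter in calliper measurements. The informative comparison is how the gap between vectors changes with CD46 level, from about 30 percentage points ahead to 20 behind, and you can test that as a vector-by-CD46 interaction on log volumes.

We could say that, in EJ xenografts, CD46 level is a determinant of response to the CD46-targeted vector, with more receptor giving more inhibition, while response to the CAR vector is independent of it. That supports taking the CD46 vector forward for CD46-high tumours, with the CAR vector doing better where CD46 is low.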